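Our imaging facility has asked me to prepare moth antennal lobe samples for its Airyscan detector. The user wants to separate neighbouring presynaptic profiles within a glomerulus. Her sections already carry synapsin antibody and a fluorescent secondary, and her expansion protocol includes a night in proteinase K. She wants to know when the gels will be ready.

I will quote her at least four extra days. Even a sensitive detector needs photons, and her surviving dye will be diluted some thirtyfold or more. I should not write off the digested gel as unstainable, because antibodies can still find targets there. So I will clear the protease with PBS, rerun her primary and secondary incubations with washes after each, and swell the gels last. The gain is uncertain in moths, so one gel stays singly stained and another never gets primary. If single staining proves bright enough, I will use that.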